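A fluorescent reporter in yeast is meant to tell us how active a promoter is. I've been reading that mating pheromone can increase reporter protein per cell regardless of promoter, by an unknown mechanism, so repression can vanish from view. Specific regulation has to be confirmed through messenger RNA.

What I take from this is that a treatment can change the exchange rate between a quantity and its signal.

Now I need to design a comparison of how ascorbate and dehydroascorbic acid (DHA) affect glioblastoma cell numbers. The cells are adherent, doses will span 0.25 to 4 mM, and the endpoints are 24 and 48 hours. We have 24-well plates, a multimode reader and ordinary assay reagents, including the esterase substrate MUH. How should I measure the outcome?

If I chose MUH, DHA would be my pheromone, cell number my promoter activity, and esterase activity per cell the exchange rate. A rise in that rate would hide a shortage of cells, making DHA seem inert. Whether it rises is untested, but the masking is real in glioblastoma lines. MUH can be almost unchanged at 4 mM DHA when the protein stain sulforhodamine B (SRB) is down by up to half. Ascorbate shows up in both, so piloting with it alone would falsely reassure me.

Since I'm after cell numbers, my independent measure will be protein rather than RNA. I'll seed within both assays' linear ranges, incubate with 100 µg/mL MUH for up to an hour, and read. Then I'll wash the same wells twice with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with 0.4% SRB. I'll report both assays, with counts from parallel wells to settle any disagreement over DHA.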